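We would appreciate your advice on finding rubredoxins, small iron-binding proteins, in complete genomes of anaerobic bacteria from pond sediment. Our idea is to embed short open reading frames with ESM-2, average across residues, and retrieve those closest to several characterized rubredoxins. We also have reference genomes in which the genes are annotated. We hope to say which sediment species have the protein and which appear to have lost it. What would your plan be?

Use your reference genomes to select a distance before claiming any losses. Simply accepting cosine is risky, because in ESM-1b searches for E. coli microcins it can miss real members that Manhattan or Euclidean distance retrieves. That result varies across labs and is not established for ESM-2 or rubredoxins, so your own check should decide.

Extract every six-frame ORF of 30–150 residues from each reference genome, then embed and average without rescaling. Unit-length vectors would force Euclidean and cosine rankings to agree. For each query q, order the ORFs x from nearest to farthest in three ways: Σ|qᵢ − xᵢ|, √Σ(qᵢ − xᵢ)² and one minus cosine similarity. Remove self-matches and see whether the annotated rubredoxins reach the top five.

If they are missed under all three, investigate extraction and embedding, and make no claims about loss. If cosine is as dependable as the others, use it for the sediment genomes. If it alone misses them, run the survey with Manhattan or Euclidean distance.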